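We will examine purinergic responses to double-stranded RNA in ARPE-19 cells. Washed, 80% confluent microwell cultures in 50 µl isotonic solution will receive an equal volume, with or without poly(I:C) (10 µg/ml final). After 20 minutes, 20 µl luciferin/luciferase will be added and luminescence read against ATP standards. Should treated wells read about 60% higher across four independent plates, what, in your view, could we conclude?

Your luciferase reports the ATP present in the bath at 20 minutes, whatever its route there, so cell rupture deserves a thought. Cytoplasmic ATP is millimolar and bath ATP is usually nanomolar, meaning that lysis of roughly a percent of cells or less could matter. However, it would have to be caused specifically by treatment. Untransfected poly(I:C) at 10 µg/ml is not expected to disrupt membranes, and death through RNA sensing generally takes hours, so extra lysis this early is unlikely.

Washing and adding liquid also release ATP, but your controls receive the same handling and volume. The polymer contributes only about 30 µM of nucleotide residues, which is osmotically negligible. If the cells ignored it, both groups should read alike.

Could the reagent itself produce more light? Poly(I:C) contains no adenine and is not a luciferase substrate, and there is too little to sequester appreciable magnesium from the assay. A 60% increase from interference is therefore improbable, and adding it to a few ATP standards would readily confirm that.

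You could reasonably conclude that poly(I:C) raises extracellular ATP in ARPE-19 cultures within 20 minutes, by about 60% given blank-corrected readings in the linear range. Stimulated release is the likeliest explanation. Because bath ATP reflects both release and breakdown, that figure is not a secretion rate, and identifying TLR3 or a particular release channel would take follow-up experiments.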